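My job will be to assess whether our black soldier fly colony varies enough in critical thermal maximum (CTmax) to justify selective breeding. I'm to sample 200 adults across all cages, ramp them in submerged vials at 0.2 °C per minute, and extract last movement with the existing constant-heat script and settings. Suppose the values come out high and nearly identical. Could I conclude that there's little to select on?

Narrow sampling would be the first suspect, but every cage is represented.

I'm less comfortable that each value hangs on one final detection, filtered by rules made for different conditions. Lost weak signals shorten such a record, while stray noise lengthens it, and noise shared among samples can give them all the same ending.

My vials share a bath and a lamp. One late flicker could assign many comatose flies the same high CTmax, and I'd abandon a colony with useful variation.

So I couldn't conclude that yet. A static threshold can overestimate ramp CTmax even where it scores static knockdown early, probably because false detections outweigh missed twitches. With evidence from just one rig, I need the direction for my own assay. I'll ramp dead flies first and reset the threshold. Then I'll check whether endpoints coincide with each other or the recording's end, replay those well past the collapse, and compare a hand-scored subset for both mean and spread.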